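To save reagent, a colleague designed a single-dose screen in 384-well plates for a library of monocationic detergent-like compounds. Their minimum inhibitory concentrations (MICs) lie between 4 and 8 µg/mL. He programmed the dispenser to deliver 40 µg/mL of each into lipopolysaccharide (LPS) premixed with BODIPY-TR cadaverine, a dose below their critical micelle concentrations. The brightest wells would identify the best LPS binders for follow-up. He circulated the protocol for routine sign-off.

The dose needs changing before this is approved. It is five to ten times the MIC, and fluorescence with this class can start falling at around twice the MIC. A good binder could therefore look dimmer than a poor one, and a single reading cannot show which side of the peak it is on.

The probable explanation is that compound and LPS assemble into mixed micelles, where liberated probe crowds together and quenches itself. The loss can start at about half the pure compound's critical micelle concentration, so his margin offers no assurance. Adding LPS-free wells or a turbidity reading would not settle it either.

He should dispense each compound at its MIC and three successive twofold dilutions, such as 8, 4, 2 and 1 µg/mL. A quarter of the MIC can already give a sizeable signal. Hits should be chosen at a common molar concentration where the curves are still rising, with any downturns recorded and kept out of fits.

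These thresholds are provisional and probably shift with lipophilicity and the compound-to-LPS ratio. He should first run two library members up to four times their MIC in the same 384-well conditions, with LPS, to see where the signal turns.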